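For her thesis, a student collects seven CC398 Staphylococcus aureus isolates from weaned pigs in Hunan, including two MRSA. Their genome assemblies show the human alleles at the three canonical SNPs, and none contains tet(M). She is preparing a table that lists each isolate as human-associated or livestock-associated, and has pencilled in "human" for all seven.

Question 1. Do her results justify that entry?

No. They only exclude the classic livestock lineage. A distinct animal-adapted clade in China, which includes pig MRSA, also has the human alleles, and its tetracycline marker is tet(L) rather than tet(M).

Question 2. Which analysis should she run?

She needs a recombination-masked core-genome tree that contains Chinese animal genomes, including methicillin-susceptible ones, alongside regional worker and patient genomes and international references. She should label it with host, SCCmec, resistance genes and the immune evasion genes scn, chp and sak.

Question 3. How should she then fill in the table?

An isolate in a supported animal clade without a complete immune evasion cluster is "regional livestock". Finding tet(L), erm(B) and aac(6')-aph(2'') strengthens that call, though no gene settles it alone. An isolate grouping with human strains, generally with immune evasion genes intact, is "human-associated". Anything else is "unresolved". Evidence on how common the regional clade is remains thin, so she must check each isolate's placement.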